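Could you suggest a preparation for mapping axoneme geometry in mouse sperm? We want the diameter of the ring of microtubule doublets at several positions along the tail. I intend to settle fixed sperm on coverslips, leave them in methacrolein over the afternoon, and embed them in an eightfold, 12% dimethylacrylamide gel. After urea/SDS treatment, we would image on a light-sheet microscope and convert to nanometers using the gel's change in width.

A tubulin structure can expand less than the gel that holds it. In some cultured human cells prepared your way, hours of methacrolein leave centrioles enlarged only about fivefold in an eightfold gel. Whether sperm axonemes do the same is unknown, so build a size check into your first run.

1. Take an axoneme diameter from electron microscopy, matching the tail region and the boundary you will measure.
2. Before gelation, anchor one coverslip in 0.1% (v/v) methacrolein at 37 °C for 8 minutes. Those centrioles expand best at 7–10 minutes.
3. Give a second coverslip your afternoon treatment, keeping everything else identical.
4. Measure about 20 cross-sections from each, divide by each gel's own factor, and compare with the reference.

If the short sample misses too, examine the gel recipe and denaturation. For centrioles, the shortfall left by urea/SDS disappears with 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, so that buffer is worth trying.

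Plan the map around 8 minutes, and allow the afternoon incubation only if it reproduces the reference diameter.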